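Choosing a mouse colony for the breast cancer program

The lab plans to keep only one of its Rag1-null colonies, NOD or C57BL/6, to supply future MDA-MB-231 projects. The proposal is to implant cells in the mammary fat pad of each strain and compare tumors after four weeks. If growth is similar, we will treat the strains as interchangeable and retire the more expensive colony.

1. Add flank groups before retiring either colony. This line grows larger under the skin in NOD than in C57BL/6, yet shows no detectable strain difference in the fat pad. The proposed comparison could cost us the better flank host.
2. Assign separate, age-matched females of each strain to the flank or fourth fat pad. Match implantation procedure and pain relief so that neither is confounded with site.
3. From one preparation, inject 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline per mouse, and allow four weeks. The strain pattern is established under these conditions.
4. Confirm placement and weigh the excised tumors, because calipers can misjudge those in the fat pad.
5. Calculate the NOD to C57BL/6 weight ratio and its confidence interval at each site, then test the strain-by-site interaction. This asks directly whether the strain gap depends on location.
6. Apply any null only to the site that produced it, since it cannot establish that the strains are interchangeable elsewhere. Keep the colony that supports adequate growth at the sites our projects will use.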